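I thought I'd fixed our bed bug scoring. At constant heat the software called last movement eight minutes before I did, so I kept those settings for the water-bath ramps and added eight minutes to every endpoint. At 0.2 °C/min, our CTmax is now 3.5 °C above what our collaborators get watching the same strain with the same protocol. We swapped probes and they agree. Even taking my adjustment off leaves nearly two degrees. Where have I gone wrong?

My best bet is that your constant-heat settings let noise count as movement on the ramp. Missed twitches make an endpoint early, but a single bubble or flicker after coma makes it late, so the same settings can err in opposite directions in the two assays. Drop the eight minutes, because an offset measured at constant heat doesn't transfer to a ramp. It added 1.6 °C, leaving 1.9 °C, or about 9.5 minutes, to explain.

Noise depends on the rig, and you may also be scoring different events. Your software finds last movement, whereas people watching usually score knockdown or loss of righting, and bugs keep twitching after that.

Get your collaborators' exact criterion, have them score ten of your videos blind, and watch the footage around each software endpoint.

- If the software reports activity after the bug is still, it is probably following ripples, bubbles or vibration. Tighten the tracking region and set the threshold just above the signal from a dead bug filmed through a full ramp.
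- If they call the endpoint while legs are still moving, it's the definition. Agree on one and rescore, by eye if the software can't detect it.
- If their calls match your unadjusted ones, your bugs may be cooler than the recorded temperature. Agreeing probes don't exclude that, so measure inside a vial in both labs and match vials and immersion depth.

Your existing videos should be salvageable. Before reprocessing them all, check the new settings against hand scores from ramp videos you didn't use for tuning.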